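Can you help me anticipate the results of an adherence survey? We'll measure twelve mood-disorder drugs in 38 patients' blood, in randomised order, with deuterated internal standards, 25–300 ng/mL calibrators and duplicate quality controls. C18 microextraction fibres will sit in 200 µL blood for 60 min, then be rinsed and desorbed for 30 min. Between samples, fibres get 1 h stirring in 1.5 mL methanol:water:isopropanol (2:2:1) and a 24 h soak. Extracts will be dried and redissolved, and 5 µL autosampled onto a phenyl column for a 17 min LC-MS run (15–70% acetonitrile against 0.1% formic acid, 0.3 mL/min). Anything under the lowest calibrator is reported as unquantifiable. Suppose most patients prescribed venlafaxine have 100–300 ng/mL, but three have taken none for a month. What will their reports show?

All three reports will show venlafaxine as unquantifiable, below 25 ng/mL. Its half-life is roughly 5 hours, and that of its main metabolite roughly 11, so essentially nothing remains after a month.

Reused fibres could carry drug over from an earlier patient, but reaching 25 ng/mL after a 300 ng/mL sample would require about 8% carryover. A 30 min desorption, an hour's solvent wash and a 24 h soak should leave far less, and autosampler carryover is ordinarily well under 1%. Any trace peak would fall below your reporting limit, leaving these three clearly distinct from the patients at 100–300 ng/mL.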